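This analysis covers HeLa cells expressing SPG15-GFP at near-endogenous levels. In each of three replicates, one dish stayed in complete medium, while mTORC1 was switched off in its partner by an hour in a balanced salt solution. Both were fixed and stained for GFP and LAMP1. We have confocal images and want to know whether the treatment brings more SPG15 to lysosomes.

We predict increased recruitment. That prediction would reverse if mTORC1 had been silenced with Torin1 or rapamycin, which trap the kinase on lysosomes and push SPG15 below its fed level, possibly by competition. Our dishes were only deprived of nutrients, which releases mTORC1, so the ordinary comparison applies.

We will count LAMP1-associated SPG15 puncta per cell at a single threshold, including cells with none. For each replicate, we will divide the starved mean by the fed mean. Ratios consistently above one will be reported as starvation-induced recruitment.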